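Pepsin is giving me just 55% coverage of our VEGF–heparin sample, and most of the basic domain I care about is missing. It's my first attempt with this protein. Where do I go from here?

Start by digesting VEGF without heparin, undeuterated, alongside the complex. If the domain is missing from both, the problem is reduction or the peptides themselves. If it disappears only with heparin, the sugar is interfering. You may well have some of each.

My first bet is incomplete reduction. Assuming this is VEGF165, the basic domain packs four disulfides into 55 residues, on top of the cystine knot in the core, and linked peptides escape a normal search. Aim for 0.4 to 0.5 M TCEP and 2 M guanidine after mixing, at a measured pH of 2.5, and compare holds of two, five and ten minutes on ice. Take the shortest that works, since waiting costs deuterium. A sample fully reduced at neutral pH beforehand makes a useful benchmark: if that restores the domain, reduction is your bottleneck.

Heparin comes next, because it stays charged at quench pH and holds on to basic peptides. Full-length chains can also cluster proteins, costing peptides and making everything look protected even at 1:1. If you're using those, start at about five proteins per chain and titrate up. This doesn't suit every protein, so check coverage and look for localized protection after a short label. Alternatively, use a size-defined fragment, around dp10 to dp14, at the lowest saturating concentration. If losses persist, try protamine in the quench or brief removal on strong anion exchange beads. Treat both states identically, and watch backpressure and carryover.

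If even fully reduced, free VEGF leaves the gap, change the protease. Pepsin cuts poorly around lysine and arginine, whereas nepenthesin II and fungal protease XIII cut after them. The resulting peptides can be hydrophilic enough to wash through the trap, so shorten desalting and start the gradient at 1 to 2% acetonitrile.

Before using more sample, search your existing data again with nonspecific cleavage, longer peptides and higher charge states. If the protein came from mammalian or insect cells, allow for the glycan at Asn75, which could explain a separate gap in the core.

Move on to labeling once several overlapping peptides cover the domain in both states, and include a time point of a few seconds. If it stays invisible, switch to NMR titration of the isolated domain or arginine mutants on a heparin column.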